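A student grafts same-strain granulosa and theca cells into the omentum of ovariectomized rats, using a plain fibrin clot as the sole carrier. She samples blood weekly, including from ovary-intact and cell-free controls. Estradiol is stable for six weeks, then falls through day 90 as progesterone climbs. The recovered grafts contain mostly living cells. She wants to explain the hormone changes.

Question 1. When should a late estradiol fall cast suspicion on the carrier?

Answer. Suspect it when cells sit in calcium-gelled alginate and estradiol alone declines from about day 40-60. Progesterone can stay flat and gonadotropins low, with healthy-looking explants, so routine checks miss the loss. Calcification is a possible but unproven cause. Findings vary between laboratories, and anyone using that gel should check weekly estradiol through day 90.

Question 2. Does that concern apply to her grafts?

Answer. It does not. Her only carrier is fibrin, so there is no calcium alginate to change and no reason to try strontium as a crosslinker. Her rising progesterone also points toward a change in the cells.

Question 3. How should she proceed?

Answer. She should pursue the usual explanation, luteinization, in which the cells shift toward making progesterone. She can compare both hormone trends with her controls and examine sections for enlarged, lipid-rich luteal cells. She should also assess total cell number and blood supply, since good viability among the remaining cells cannot exclude earlier losses.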